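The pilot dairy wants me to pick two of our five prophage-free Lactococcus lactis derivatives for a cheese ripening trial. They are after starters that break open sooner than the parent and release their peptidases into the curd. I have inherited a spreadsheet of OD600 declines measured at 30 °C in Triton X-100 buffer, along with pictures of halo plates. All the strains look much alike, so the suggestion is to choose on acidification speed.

I should retest before choosing, at both 30 and 37 °C, with and without 0.05% Triton, and make the warm wells without detergent a main basis for the shortlist. The spreadsheet only tells me that these strains behave alike once their membranes are permeabilized. I could be discarding a faster-lysing candidate, and halos could miss it too. A rerun solely in plain buffer at 30 °C might barely move, leaving me with another meaningless tie.

I need three independently grown cultures of every derivative and the parent. I will wash them, adjust to roughly OD600 0.7 in 50 mM potassium phosphate at pH 7.0, and give each temperature its own plate. From blank-subtracted readings 15 minutes apart, I will calculate percent lysis as 100 × (1 − later OD/first OD). Candidates must outpace the parent under the same condition, beyond culture scatter, on two separate days. If none does despite ample lysis, acidification is a fair tiebreaker.

I will tell the dairy that the evidence behind this screen is slim. An advantage in warm buffer may disappear in curd, so the trial still needs a parent vat and its own lysis measurements.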